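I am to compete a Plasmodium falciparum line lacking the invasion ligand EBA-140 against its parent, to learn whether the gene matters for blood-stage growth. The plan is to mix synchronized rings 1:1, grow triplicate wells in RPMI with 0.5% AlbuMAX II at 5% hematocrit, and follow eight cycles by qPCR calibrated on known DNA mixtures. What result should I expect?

Unequal amplification of the two alleles is the obvious worry, but the calibration takes care of that.

What bothers me more is that I am asking about the gene in general while testing one environment. Fitness belongs to a genotype and its surroundings together, so a loss that is nearly free in one recipe can be expensive in another.

My one recipe uses AlbuMAX, and for EBA-140 that happens to be the forgiving choice. I should expect a slow slide to a little under 40% knockout, easily dismissed as unimportant. In human serum the cost can be roughly ninefold larger, enough almost to eliminate the line. That size rests on thin evidence, and nobody knows the mechanism, but I could clearly end up calling a useful ligand dispensable.

Since the supplement can decide whether I see a cost at all, I will run both media in parallel. I'll split one RPMI base, adding 0.5% AlbuMAX II to half and 10% non-immune, blood-group-compatible human serum to the rest. Each line gets two cycles alone in each medium before mixing. With erythrocytes and handling matched, I'll sample every cycle and report a separate cost for each medium.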